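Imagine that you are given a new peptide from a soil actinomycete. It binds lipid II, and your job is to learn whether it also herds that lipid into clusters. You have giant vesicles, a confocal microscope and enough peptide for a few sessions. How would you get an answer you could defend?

Most people would reach for lipid II with NBD on its lysine. Believe clear, peptide-dependent patches, but question a blank. With plectasin, that label hides real clustering, and your peptide might share the problem. So move NBD to the far end of the isoprenyl tail, and compare both probes at 0.4 mol%, with untreated and teixobactin controls. Then, before you rule assembly in or out, drop the dye altogether and use atomic force microscopy on membranes with and without 1% lipid II.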